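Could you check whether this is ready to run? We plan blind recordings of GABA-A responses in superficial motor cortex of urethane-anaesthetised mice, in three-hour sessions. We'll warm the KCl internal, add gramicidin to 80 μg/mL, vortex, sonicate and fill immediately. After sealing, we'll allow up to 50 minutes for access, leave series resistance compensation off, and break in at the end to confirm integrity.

I stopped at the allowance for access, which looks inherited from another preparation. A generous timeout seems harmless, but if working attempts finish early, only the hopeless ones ever use it, while fresh attempts go untried.

Fifty minutes is a slice figure. In your sessions it would throw away about 40 minutes per failed seal, so three failures would cost you two hours unnecessarily.

For reasons not yet established, your warm, fresh mixture opens usable cortical patches in vivo within about ten minutes. Any still above 100 MΩ by then reportedly stay unusable, although this comes from a single laboratory. Change that line to read: "Time from gigaseal and check series resistance every 30–60 seconds. Record once it is stable below 100 MΩ. If it is above this at ten minutes, use a new pipette." Then you're ready.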